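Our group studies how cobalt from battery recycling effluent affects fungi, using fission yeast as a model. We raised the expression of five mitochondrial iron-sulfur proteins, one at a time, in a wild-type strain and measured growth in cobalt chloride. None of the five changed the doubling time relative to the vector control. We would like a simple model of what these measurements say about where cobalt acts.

Let C be a protein's functional capacity, s the fraction surviving exposure, and D the capacity needed to match whatever else limits growth at that dose. A simple model is:

growth rate = g × min(1, sC/D),

where g is the rate those other processes allow.

Raising expression f-fold replaces sC with fsC. If sC already exceeds D, both strains grow at g, although the protein is being damaged. Equal doubling times therefore cannot exclude a target. A gain appears only when sC falls below D, which suggests two experiments.

1. Lower C modestly by using a host with a mild mitochondrial defect. Test a likely target there and in the wild type, comparing ln(2)/doubling time against each host's vector control.
2. Lower C directly with a partial loss-of-function allele, and look for added sensitivity at a dose that scarcely slows wild-type cells.

Antioxidant mutants are unsuitable, because extra labile clusters may release iron and reduce g itself.

The model is unproven, and its support comes from ferredoxin under copper in Hap1-defective budding yeast. Your two-host pilot checks whether it transfers, while establishing a target still requires measuring damage directly.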